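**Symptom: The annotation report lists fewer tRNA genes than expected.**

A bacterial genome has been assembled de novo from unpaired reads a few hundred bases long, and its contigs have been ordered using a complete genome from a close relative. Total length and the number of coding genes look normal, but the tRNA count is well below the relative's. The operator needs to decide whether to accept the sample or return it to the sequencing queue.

**Likely cause:** Repeats that exceed the read length split contigs, and entire tRNA clusters fall out of the final sequence. For E. coli K-12, recovering about 46 of 86 is normal.

**Action:** Recalculate the target. From the reference count, remove every tRNA in rRNA operons and in repetitive tandem arrays about a read long or longer. Do not retain one copy of each. The result is approximate, since a few persist. Confirm by alignment that the absences coincide with repeat breaks, and follow up any in unique sequence. Do not requeue for more coverage, which leaves these gaps open.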